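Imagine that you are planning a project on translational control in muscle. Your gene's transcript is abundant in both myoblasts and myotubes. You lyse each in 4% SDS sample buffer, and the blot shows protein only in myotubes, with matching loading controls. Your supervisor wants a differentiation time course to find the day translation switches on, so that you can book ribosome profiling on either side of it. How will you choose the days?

What catches a protein biochemist's eye is that the myoblast zero rests on one lysis buffer. We tend to trust SDS to recover everything, but it can miss enough to make a faint band vanish, even while the loading control looks perfect. Your supposed switch could simply be the day an existing protein crosses the detection limit.

So before booking anything, take two equal pellets at each stage. Lyse one in your usual buffer and the other in that buffer containing 300 mM NaCl. Sonicate and heat them alike, run equal amounts on one gel, and compare whole, unsaturated bands relative to the loading control. You have to check, because this salt effect is documented only qualitatively, for RGC-32, and its mechanism is untested.

Suppose a myoblast band appears repeatedly and disappears on knockdown. Then translation was already on, and you should run the entire time course with salt, looking for a rise from low to high. If salt makes no difference, keep your buffer and bracket the first detectable band, remembering that abundance also depends on degradation.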